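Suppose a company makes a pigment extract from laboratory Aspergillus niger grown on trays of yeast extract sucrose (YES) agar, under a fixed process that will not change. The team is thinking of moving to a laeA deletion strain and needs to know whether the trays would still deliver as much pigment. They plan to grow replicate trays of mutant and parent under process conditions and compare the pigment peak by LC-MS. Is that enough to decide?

Run the comparison on YES alone, just as they propose. You would need more media if you wanted to call the pigment independent of LaeA, because in laboratory A. niger, YES can hide losses that show on Czapek yeast autolysate agar. But notice that this process is fixed. Whatever the mutant does on another agar has no bearing on what comes off these trays. So divide the mean mutant peak area by the mean parent peak area, and check the spread among replicates. If the yield holds up, conclude that the mutant supplies enough pigment for this process.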